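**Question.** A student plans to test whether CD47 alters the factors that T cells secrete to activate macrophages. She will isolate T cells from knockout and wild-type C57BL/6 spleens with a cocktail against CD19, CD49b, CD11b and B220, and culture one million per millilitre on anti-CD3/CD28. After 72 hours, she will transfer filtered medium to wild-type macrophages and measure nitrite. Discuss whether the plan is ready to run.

**Model answer.** The plan assigns a pooled product to one cell type, whose purity is inferred from the procedure used. Treatments reach some cells and miss others, so a nominally uniform population can be a mixture, and output per cell is then miscalculated. For example, cells expressing one of several co-delivered plasmids often fail to express them all, and counting them as complete understates what a complete cell produces.

Here the missed cells are immature NK cells, which lack CD49b, CD11b and B220. CD47-deficient spleens contain more, so knockout wells start with fewer T cells. The NK cells also divide, probably in response to T-cell IL-2, and knockout ones divide more. Underseeding could weaken the medium's activity, while NK products could strengthen it. Either would be mistaken for altered T-cell secretion.

The plan is therefore not ready. She should block Fc receptors and stain every preparation from both genotypes for viability, CD3, CD4, CD8 and NK1.1, setting the NK gate on unfractionated spleen. She should equalise CD3+ input and restain when collecting the medium. Since gating cannot remove secreted material, any difference must also survive further purification, such as sorting CD4+ and CD8+ cells identically from both groups and rechecking purity.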